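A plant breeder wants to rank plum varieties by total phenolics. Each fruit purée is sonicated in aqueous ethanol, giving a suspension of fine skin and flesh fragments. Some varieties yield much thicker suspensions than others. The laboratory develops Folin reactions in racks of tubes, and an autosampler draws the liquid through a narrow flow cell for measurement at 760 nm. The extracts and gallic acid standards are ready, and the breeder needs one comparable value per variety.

The procedure follows from what contributes to a reading. Let d be the dissolved reactive material in an aliquot and p the particle-associated material that can react, both in gallic acid equivalents. With calibration slope m, intercept b and scattering S, the blank-corrected absorbance is approximately:

A = b + m(d + p) + S.

The solids must go, because they scatter light and could block the flow cell. Removing them before adding reagent eliminates both S and p, leaving A = b + md. A fast centrifuge does this just as a membrane does, and sonication does not guarantee that p is small.

If the reaction comes first, the particles can probably contribute colour to the liquid. Filtering then eliminates S and leaves A = b + m(d + p).

Early clearing thus misses the fraction p / (d + p), perhaps a fifth to a third. Because that fraction may differ between varieties, a single multiplier cannot repair the ranking. Standards and soluble spikes have no p, so they cannot expose the loss.

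This leads to the following steps.

1. Resuspend each extract before diluting and dispensing it.
2. Complete the Folin reaction with the fragments present, staggering tubes to equalise reaction times.
3. Filter through 0.22 μm Nylon 66 into autosampler tubes and measure promptly. Process standards and reagent blanks likewise.
4. Calculate the result as overall dilution factor × (A − b) / m.
5. Test the assumptions with two dilutions, a filtered sample blank lacking colour reagent, and reacted standards measured both filtered and unfiltered.
6. Run thick and thin extracts in both orders, estimating the percentage missed as 100 × (1 − early-cleared result / late-cleared result).

The last step is needed because the expected loss rests on limited evidence from another fruit. The derivation also concerns Folin response, which includes reductants other than phenolics.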